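Flow cytometry counts natural killer cells partly by excluding anything that bears the T cell marker CD3. After culture with activated T cells, however, killer cells carry CD3 acquired by contact, and the count falls short.

Reporter imaging maps gene activity in roots. Some mCherry intended for the endoplasmic reticulum stays free and moves into neighbouring cells, widening the apparent domain. Both methods mistake a received label for a native one.

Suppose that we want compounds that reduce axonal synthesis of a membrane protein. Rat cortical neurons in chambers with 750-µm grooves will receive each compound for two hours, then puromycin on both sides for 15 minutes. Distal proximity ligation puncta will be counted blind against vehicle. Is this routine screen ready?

The screen also assigns a label to wherever it is found. Cell bodies correspond to the T cells or bright root cells, and axons to their neighbours. Imported signal would inflate the baseline, so a compound that merely reduced its arrival could become a false hit. Unlike the root reporter, it has no known distinguishing appearance.

The plan needs changing, because somatic puromycin alone can generate axonal puncta over this distance and time, by an undetermined route. Pulse only the axons, holding their compartment at lower volume, and fix at once. Verify unlabelled cell bodies under each treatment. Measure crossover the other way in sister chambers pulsed only somatically, and rank compounds on axon-only signal above an inhibitor-pretreated background.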